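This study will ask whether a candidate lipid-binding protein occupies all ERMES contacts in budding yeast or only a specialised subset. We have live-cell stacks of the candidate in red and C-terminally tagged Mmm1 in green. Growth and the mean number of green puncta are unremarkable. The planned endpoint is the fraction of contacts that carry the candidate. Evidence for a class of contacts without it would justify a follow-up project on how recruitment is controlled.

The endpoint depends on a verified denominator. Around 25% of cells expressing this type of Mmm1 fusion contain foci unconnected with mitochondria and lacking detectable partner subunits. These clusters of an ER-anchored protein can leave growth and mean counts looking normal. If they also lack the candidate, they would mimic exactly the class of contacts we are seeking.

The primary analysis will therefore use Mdm12 tagged at the C terminus of the genomic copy, with the candidate and a mitochondrial matrix marker in separate channels. Complete cell volumes will be acquired with a 0.2–0.3 µm step.

With the candidate channel hidden, an analyst will assess mitochondrial association in each optical section. Surface adjacency is acceptable, within a distance calibrated on foci labelled for two ERMES subunits. Occupancy equals the number of associated foci carrying the candidate divided by the number of all associated foci.

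Mmm1 data will enter this calculation only after reacquisition with the matrix marker and verification of every focus, ideally with a second subunit. Intensity and persistence will not substitute for verification. We will give the proportions of foci omitted and cells affected, because evidence on stray frequency is sparse and limited to W303. Existing stacks yield only occupancy of Mmm1 foci.

Any recruitment movies must show continuous mitochondrial association, allowing for drift of about 0.4 µm per minute. Newly formed foci must remain for one minute. Merging and splitting must be confirmed in one plane, with each state held for one minute. Brief tracks will provide minimum lifetimes only.

Quality control will use approximate counts of five to six per cell in glucose and nine in ethanol–glycerol. Deficits will trigger assessment of mitochondrial shape, focus brightness and Mdm12 abundance.

The follow-up will proceed only if candidate-negative foci remain among verified sites. That finding would concern ERMES alone and would not demonstrate physical bridging or lipid transport.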